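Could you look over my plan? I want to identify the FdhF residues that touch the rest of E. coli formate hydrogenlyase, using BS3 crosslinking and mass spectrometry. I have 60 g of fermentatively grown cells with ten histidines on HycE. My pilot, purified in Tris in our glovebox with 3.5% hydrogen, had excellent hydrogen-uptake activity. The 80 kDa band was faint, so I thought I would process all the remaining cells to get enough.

Move the purification into air, from lysis through crosslinking. Under hydrogen the hydrogenase stays active but nearly all FdhF is lost, so more cells would mostly give you more core. Reduction by hydrogen may loosen the contact, although this is unproven and the evidence comes from one laboratory.

1. Lyse 15 g in 20 mM HEPES pH 7.5, 200 mM NaCl and 1 mM DTT. Tris would quench BS3.
2. Clear at 4,000g for 15 minutes, then pellet membranes at 100,000g for one hour.
3. Extract for one hour with 0.5% LMNG, using 0.005% thereafter.
4. Load and wash nickel resin with 50 mM imidazole, and expect elution at about 70–300 mM.
5. Gel-filter without imidazole. Take the earlier species, since the later lacks HycC and HycD.
6. Pool fractions where FdhF accompanies the Hyc subunits. Confirm it by mass spectrometry and measure its yield in HEPES before using more cells.

Expect partial occupancy, contacts with HycB and HycF, and roughly twentyfold lower activity. Report the links as those of air-exposed protein, treating any near the [NiFe] site or membrane junction cautiously.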